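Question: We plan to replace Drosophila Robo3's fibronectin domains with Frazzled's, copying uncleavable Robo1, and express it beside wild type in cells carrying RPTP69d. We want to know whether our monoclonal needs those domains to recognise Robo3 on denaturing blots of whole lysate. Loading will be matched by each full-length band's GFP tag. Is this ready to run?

Best answer: Poor expression could mimic a lost epitope, but matching the GFP signal deals with that.

A broad swap can also disable several functions at once, which misleads when a biological defect is pinned on just one. In cultured cells this very chimera remains cleavable and loses detectable binding to RPTP69d, a partner that raises its surface level. A shedding study would need the cut mapped and new mutants screened for both properties.

You, however, are asking what an antibody sees in denatured, full-length protein. Whole lysate includes receptor from inside the cell as well as its surface, and partners come off in the sample buffer anyway. Losing RPTP69d can't change your answer, so run the blot as planned.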